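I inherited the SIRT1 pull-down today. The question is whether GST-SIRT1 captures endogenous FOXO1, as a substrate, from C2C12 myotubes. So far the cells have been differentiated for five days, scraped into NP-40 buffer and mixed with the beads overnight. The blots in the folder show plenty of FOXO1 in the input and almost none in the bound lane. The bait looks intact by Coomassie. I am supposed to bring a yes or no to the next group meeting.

Blots like these can arise when the cell finishes the reaction before anyone harvests it. Resident sirtuins deacylate the prey, the antibody still sees it, and the bait is offered a product it may hold poorly. So I cannot say no yet. Inhibitor in the lysis buffer would only protect whatever acylation remained.

I will put myotubes in 10 mM nicotinamide for their last 24 hours, with sister dishes in vehicle, and check that they stay healthy. About 500 µg of each lysate goes onto 30 µg bait or GST alone, overnight at 4°C without added NAD⁺. After five washes, I will compare bound FOXO1 relative to each lysate's own input.

This approach rests on little evidence, so I want to see acylation rise myself. I will immunoprecipitate FOXO1 from parallel dishes lysed with 10 mM nicotinamide and 1 µM trichostatin A, then probe for several acyl marks. If capture rises too, I can report binding consistent with a substrate. Showing that SIRT1 removes the mark takes a deacylation assay.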